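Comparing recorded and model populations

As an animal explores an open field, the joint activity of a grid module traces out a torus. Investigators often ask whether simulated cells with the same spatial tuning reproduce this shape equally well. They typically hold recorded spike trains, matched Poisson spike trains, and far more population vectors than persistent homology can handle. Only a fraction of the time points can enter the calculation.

Applying one sampling rule everywhere does not ensure fairness. Recorded tori stand out among the most active vectors and largely vanish among random ones, whereas non-oscillating Poisson tori behave oppositely. Activity peaks probably reflect reliable, rhythmic firing in the former and noise in the latter. Therefore, analyze equally sized random and high-activity subsets of every dataset. Include a simulation with a shared oscillation multiplying all rates, which should behave like the recording. Report any reversal, and never infer absence from the unfavorable rule alone. Evidence is confined to rats in open fields, so measure the effect in each preparation.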